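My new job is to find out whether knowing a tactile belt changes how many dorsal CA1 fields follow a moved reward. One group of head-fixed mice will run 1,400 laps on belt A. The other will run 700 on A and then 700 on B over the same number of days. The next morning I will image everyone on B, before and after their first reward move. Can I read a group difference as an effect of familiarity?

I need to ask what else separates the groups. Familiar-versus-novel comparisons go wrong when the familiar belt is the animal's first and the novel one its second. There is a tactile-belt setup in which CA1 fields favour the reward on the second belt and still do so after equal training there, so novelty alone cannot explain the difference. Labs disagree about this shift, and if I were comparing a first belt with a second, I would check for it on our rig and retest after matched training.

But both of my groups are imaged on B, and B comes second for both. They feel the same textures, arrive with 1,400 laps behind them and meet a reward move for the first time. Any general effect of order or total practice is shared. What differs is whether 700 of those laps were spent on B, which is what I mean by familiarity.

I will calculate each mouse's fraction of reward-following fields, compare the two groups directly and interpret a difference as an effect of familiarity.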